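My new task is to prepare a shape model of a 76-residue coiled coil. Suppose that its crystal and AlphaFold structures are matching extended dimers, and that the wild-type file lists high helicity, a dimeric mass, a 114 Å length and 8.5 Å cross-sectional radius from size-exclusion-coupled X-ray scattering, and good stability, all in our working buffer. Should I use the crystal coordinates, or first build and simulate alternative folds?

Matching answers make me wonder about a common weak point. Two selective broths can both miss Salmonella in water, possibly because stressed cells survive neither.

For that kind of trouble, every test must be able to overlook the same fault. Crystal and prediction can both favour straight helices when the dissolved chains form hairpins, probably because the packings are energetically close, and mass cannot tell the difference. But the scattering would have noticed. A folded-back, four-helix dimer should be around 57 Å long with a radius of 10–14 Å.

At 1.5 Å per residue, my 76 residues should span 114 Å when straight, just as listed, and 8.5 Å is the radius expected of two helices. The overall shape therefore has independent support in solution. I will use the crystal coordinates and skip the alternative folds.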